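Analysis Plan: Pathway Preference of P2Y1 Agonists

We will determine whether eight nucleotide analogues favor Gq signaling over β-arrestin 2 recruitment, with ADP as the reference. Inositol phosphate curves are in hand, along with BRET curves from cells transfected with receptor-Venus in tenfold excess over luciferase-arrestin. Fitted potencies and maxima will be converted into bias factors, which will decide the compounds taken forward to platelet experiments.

Bias calculations will wait until receptor expression is validated. Surplus P2Y1 recruits arrestin constitutively, compressing agonist responses so that balanced compounds could appear Gq-selective. We will transfect 1–1,000 ng of receptor DNA in half-log steps with 100 ng of arrestin DNA, keeping total DNA constant. Each level will receive vehicle, 10 µM ADP or 10 µM of the inverse agonist MRS2500. Levels with high baselines, clear MRS2500 decreases and weak ADP increases will be rejected. Only curves collected at the level with the greatest reproducible ADP-minus-vehicle BRET will enter the bias calculation.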